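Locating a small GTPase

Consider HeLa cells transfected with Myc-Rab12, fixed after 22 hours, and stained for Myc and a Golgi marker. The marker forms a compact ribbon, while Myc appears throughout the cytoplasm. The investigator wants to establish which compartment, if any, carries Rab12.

Fixative immobilizes excess soluble Rab12, whose glow obscures the Golgi-bound molecules. Moving the tag leaves that glow intact. The remedy is to drain the cytosol before fixing.

Rinse living cells twice in chilled 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Apply 40 µg/mL digitonin in this buffer for 5 minutes on ice. Rinse, soak for 5 minutes in fivefold buffer, rinse again, and fix.

Not every laboratory finds this effective, so confirm beside an unextracted coverslip that the glow fades while the ribbon survives.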